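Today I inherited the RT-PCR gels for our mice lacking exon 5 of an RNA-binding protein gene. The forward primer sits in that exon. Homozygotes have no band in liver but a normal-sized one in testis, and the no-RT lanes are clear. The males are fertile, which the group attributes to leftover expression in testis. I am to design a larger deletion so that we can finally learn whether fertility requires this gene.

A band like this arises whenever any RNA carries both primer sites at the usual spacing, whichever locus made it. A germline deletion should remove exon 5 from testis as surely as from liver. However, a retrocopy, a spliced message reinserted elsewhere, would keep that exon. If testis transcribes it, I would get these gels, clean controls included, and a larger deletion would leave the band in place.

Before designing anything, I will search several mouse assemblies with the spliced sequence and align the intronless hits. Then I will clone the testis product, sequence several clones and match their variants to loci. Parental sequence would send me back to contamination, genotypes and deletion boundaries. If I find only copies, I will confirm with a parent-specific digest, expecting fragments in wild types alone, and check exon skipping with flanking primers.

If those checks pass, we may already have fertile nulls. I cannot conclude that a copy compensates, or that it is inert, since RNA establishes neither protein nor function. That needs its own experiment.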